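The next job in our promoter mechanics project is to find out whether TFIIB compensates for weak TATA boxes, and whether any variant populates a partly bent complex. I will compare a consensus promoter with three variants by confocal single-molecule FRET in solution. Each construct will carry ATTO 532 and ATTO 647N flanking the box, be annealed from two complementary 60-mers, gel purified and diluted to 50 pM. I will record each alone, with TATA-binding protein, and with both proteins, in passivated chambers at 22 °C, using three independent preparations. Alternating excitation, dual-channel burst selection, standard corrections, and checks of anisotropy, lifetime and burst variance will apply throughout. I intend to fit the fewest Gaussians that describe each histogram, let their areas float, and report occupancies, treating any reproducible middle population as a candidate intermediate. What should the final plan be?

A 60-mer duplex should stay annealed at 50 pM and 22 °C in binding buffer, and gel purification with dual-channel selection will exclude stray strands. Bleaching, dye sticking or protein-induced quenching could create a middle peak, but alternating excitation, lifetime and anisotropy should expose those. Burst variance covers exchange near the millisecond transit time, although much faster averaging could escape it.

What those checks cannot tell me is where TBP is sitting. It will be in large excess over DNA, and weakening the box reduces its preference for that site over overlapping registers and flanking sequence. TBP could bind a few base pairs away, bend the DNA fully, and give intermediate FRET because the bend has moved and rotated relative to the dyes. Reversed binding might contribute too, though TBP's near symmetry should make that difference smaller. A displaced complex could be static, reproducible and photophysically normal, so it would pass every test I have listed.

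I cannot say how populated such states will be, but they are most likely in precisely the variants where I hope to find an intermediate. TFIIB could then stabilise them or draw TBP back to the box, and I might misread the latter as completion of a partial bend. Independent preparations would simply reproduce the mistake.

Does that possibility undermine the claim I actually intend to make? Calling a population a candidate intermediate says that it is reproducible, depends on protein and has passed the dye and dynamics checks. It leaves the structure open, including the register in which TBP sits. My samples contain only a purified free duplex and the proteins, with no tether or scaffold to contribute a population of its own. A peak passing those checks is therefore reasonable evidence of a distinct complex, and locating the protein is a question for later work if such a peak appears.

I will go ahead with the four constructs, three conditions and three preparations, using the fewest Gaussians and letting their areas float. Middle and fully bent occupancies will be reported separately, with compensation meaning that TFIIB reproducibly moves a variant's fully bent fraction towards the consensus. Any surviving middle population will be reported as a candidate intermediate, with displaced binding named as an alternative explanation.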